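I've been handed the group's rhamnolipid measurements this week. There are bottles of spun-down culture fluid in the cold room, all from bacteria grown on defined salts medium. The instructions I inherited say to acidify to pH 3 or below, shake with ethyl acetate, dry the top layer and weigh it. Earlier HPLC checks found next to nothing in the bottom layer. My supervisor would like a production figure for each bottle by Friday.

The words "or below" bother me. Acid makes rhamnolipid favor the solvent, but going down to pH 1 encourages a thick interphase, and stopping near 6 leaves one too. That material is probably protein holding on to product. I could empty the water almost completely and still weigh only half of what was made, so those old checks don't reassure me.

I'll aim for 3.0 itself and come back up with NaOH if I slip past. Then I'll add a fifth of a volume of ethyl acetate, shake for half an hour at room temperature and about 250 rpm, and centrifuge. I must save any middle layer and read the actual volumes, since water takes up some solvent.

What I most need is HPLC on the top layer and on unextracted fluid. Converting both to masses and dividing the first by the second gives my recovery. Whatever is missing from both liquids is presumably at the boundary.

I know pH 3 has been established for just one strain and medium. I'll run triplicates at 2, 3, 4 and 5 on one bottle and use whichever recovers most with a clean boundary.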